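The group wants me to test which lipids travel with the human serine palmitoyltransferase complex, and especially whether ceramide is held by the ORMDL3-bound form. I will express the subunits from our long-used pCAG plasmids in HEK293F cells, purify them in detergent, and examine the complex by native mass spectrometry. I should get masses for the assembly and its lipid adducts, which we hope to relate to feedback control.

The usual routine is to confirm the coding sequences and check that the subunits copurify, but a complex that has lost ceramide regulation can pass both tests. With ORMDL3 in this vector and host, one 14-nucleotide cloning remnant ahead of the start codon gives mostly an apparently N-terminally shortened protein. It still binds the enzyme, while the purified complex ignores ceramide and lacks the lipid's density in cryo-EM. The defect is in the sample, so I should expect it to mislead me on a mass spectrometer too. I might spend weeks softening the ionisation conditions in search of a missing adduct.

I will start by reading the upstream junction. If those bases are present, I will reclone through a restriction site that excludes them all and keep asparagine 2, which normal inhibition needs. Internal initiation is the probable cause and proteolysis remains possible, but removal works for either.

Then I will check for a single full-length band and for inhibition of just over half with saturating C6-ceramide. The preparation that meets both conditions is the one I will take to the instrument.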